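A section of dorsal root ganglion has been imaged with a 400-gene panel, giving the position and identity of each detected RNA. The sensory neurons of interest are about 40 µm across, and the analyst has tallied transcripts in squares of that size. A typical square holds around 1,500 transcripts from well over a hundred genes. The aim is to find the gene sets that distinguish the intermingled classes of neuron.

At 1,500 transcripts apiece, these cell-sized squares are richly sampled. Transcripts from overlapping cells add, so a square's counts are x = As + noise, where A's columns are signatures and s holds their amounts. Independent component analysis estimates both from genes varying together.

Relative counting noise is roughly 1/√n for expected count n. When tiny squares catch only stray molecules, noise can obscure that shared variation, leaving single-gene components. Here, a neuron's markers are plentiful enough to rise together. Keep the grid, normalize with sctransform, fit about 100 components, and annotate them from their genes and maps.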